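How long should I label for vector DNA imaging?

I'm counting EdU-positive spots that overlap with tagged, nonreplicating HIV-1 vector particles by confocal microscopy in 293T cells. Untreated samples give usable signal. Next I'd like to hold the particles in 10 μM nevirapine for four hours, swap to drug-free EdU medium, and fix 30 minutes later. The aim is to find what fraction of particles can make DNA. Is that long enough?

Probably not. Your window assumes that the particles all get going as soon as you swap the medium. Following that dose and exposure, expect little or slowly increasing synthesis during the first few hours. A dark particle could be incapable of making DNA or simply not have restarted, and your image can't tell which.

Do a pilot with three sets of dishes: never treated, treated for four hours, and kept in drug. Match their medium changes and EdU exposure. Fix at the swap, at hourly intervals and the next morning, and take companion wells for early and late cDNA qPCR. Sample the untreated wells from vector addition too, so you capture their initial rise.

Put all the qPCR curves on the same untreated scale. You want the pulsed curve to leave the continuous-drug baseline quickly and climb about as steeply as that initial rise. If it doesn't, drop the 30-minute design, or try less drug and extra washes and check again.

This behavior isn't widely characterized and the mechanism is unsettled, so let your pilot set the window.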